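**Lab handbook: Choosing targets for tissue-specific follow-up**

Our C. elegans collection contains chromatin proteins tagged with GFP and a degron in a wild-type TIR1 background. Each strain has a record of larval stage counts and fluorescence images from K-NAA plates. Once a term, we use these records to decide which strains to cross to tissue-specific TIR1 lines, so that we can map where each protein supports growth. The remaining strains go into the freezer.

1. Before shelving any negative or weak strain, test it separately on 4 mM IAA and 4 mM K-NAA. One auxin can cause arrest that the other misses, although how often is unknown.
2. Include matched ethanol plates, plain plates and the TIR1-only parent throughout, to expose toxicity.
3. Retest even when GFP vanished, because clearance does not predict the stronger phenotype.
4. Advance strains that reproducibly arrest on either auxin with healthy controls, since either establishes a requirement.
5. Shelve only those with normal development and verified depletion on both. Other negatives remain unresolved.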